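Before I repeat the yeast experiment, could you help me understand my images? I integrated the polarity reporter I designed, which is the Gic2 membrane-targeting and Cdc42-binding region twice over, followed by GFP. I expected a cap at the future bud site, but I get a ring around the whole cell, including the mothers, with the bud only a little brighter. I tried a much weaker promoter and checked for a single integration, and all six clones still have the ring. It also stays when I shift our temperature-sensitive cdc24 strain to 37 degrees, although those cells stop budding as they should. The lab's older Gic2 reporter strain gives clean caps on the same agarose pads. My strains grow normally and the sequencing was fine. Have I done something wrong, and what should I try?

Your experiment sounds fine, and the likeliest problem is the design. Back-to-back Cdc42-binding regions can put a reporter on the membrane even at low expression. Duplicating that region also duplicated Gic2's basic membrane-targeting patch, which binds lipids such as PI(4,5)P2. One patch binds weakly enough that recruitment still needs active Cdc42, but two can probably hold the reporter on the membrane by themselves.

The cdc24 result is your best evidence, since the ring survives when Cdc42 activation is shut down. Your other controls argue against overexpression, an odd clone or the imaging conditions, so I wouldn't repeat with this construct.

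Instead, build a version with both Cdc42-binding CRIB domains but only one basic patch, alongside a plain single-copy version with the same promoter and GFP. Keep one patch, because the CRIB alone may localise poorly. You could also put GFP between the two copies, or fuse one copy to dimericTomato. Spacing the domains this way can reduce the ring while recruiting better than one copy, but the fix may be partial and needs testing with Gic2. To confirm the cause, disable Cdc42 binding in both CRIBs of your current construct. A persistent ring would show that it doesn't need Cdc42.

A good replacement should form caps that disappear in cdc24 cells at 37 degrees. Keep the pad warm during imaging, since they can repolarise as they cool, and compare cap-to-mother cortex intensity with the older reporter. If the redesign still gives a ring, or you need data soon, use the older reporter, swapping in mNeonGreen if you wanted more brightness.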